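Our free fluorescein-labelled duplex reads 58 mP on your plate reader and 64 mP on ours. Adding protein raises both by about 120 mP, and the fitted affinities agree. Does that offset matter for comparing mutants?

No, that offset doesn't matter for comparing mutants. A 6 mP difference between readers is ordinary, and usually reflects their G factors, which correct for unequal sensitivity in the two polarization channels. The affinity comes from where the curve rises along the concentration axis, so a small baseline shift is absorbed when you fit the free and bound values. Your matching windows and affinities show that both instruments are reporting the same binding.

Go ahead with the mutants, keeping each titration on one reader and including free duplex and a wild-type titration each day. Report each Kd relative to wild type, ideally from three independent runs. To overlay curves from both readers, subtract each one's free-duplex value or plot fraction bound. If a weak mutant doesn't saturate and you need to fix its upper plateau, take the wild-type value from the same reader and treat that Kd as an estimate.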